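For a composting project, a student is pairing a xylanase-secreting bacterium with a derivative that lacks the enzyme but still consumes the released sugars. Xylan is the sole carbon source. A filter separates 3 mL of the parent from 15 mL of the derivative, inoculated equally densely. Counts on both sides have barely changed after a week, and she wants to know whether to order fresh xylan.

These counts arise from a loop in which parents make enzyme, enzyme frees sugar, and sugar builds more parents. Derivative cells divert sugar from that loop wherever the liquid connects.

With similar uptake per cell, the diverted portion is roughly their population share. Since cell number is density D times volume V, that share is f = DnVn/(DnVn + DpVp), where n means derivative and p means parent. Here f = 15/18. Parents retain about a sixth of the sugar while funding all the enzyme, so growth could fail on perfectly good xylan. Reversed placement would leave them five-sixths.

Before reordering, she should run the parent opposite uninoculated medium. Good growth there clears the xylan and implicates the neighbours. The original pairing should also grow on a directly usable sugar.

Collapse is only a possibility, as evidence from different organisms conflicts and some mixtures eventually match or surpass pure producers. She can check by varying inoculum ratio and xylan concentration in one fixed arrangement, comparing total yields only after each culture levels off.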